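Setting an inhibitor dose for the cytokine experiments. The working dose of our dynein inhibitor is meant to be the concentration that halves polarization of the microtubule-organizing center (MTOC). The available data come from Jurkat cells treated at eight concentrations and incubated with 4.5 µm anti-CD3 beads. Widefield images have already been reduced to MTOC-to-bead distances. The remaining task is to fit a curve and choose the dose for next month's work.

Repeat the titration on a flat surface before fitting. Jurkat cells can internalize anti-CD3 beads efficiently, placing them near the MTOC even without a surface synapse. The existing curve could therefore mix effects on uptake with effects on polarization. Discarding affected cells may leave a different, unrepresentative subset at each dose.

1. Coat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C, making a surface that cells cannot enclose.
2. Bind 1 µg/ml mouse anti-CD3 to cells for 20 minutes on ice, which delays signaling.
3. Stimulate in the chambers for 15 minutes at 37°C with inhibitor present. Fix with warm 4% paraformaldehyde to preserve microtubules.
4. Use phalloidin and rabbit anti-tubulin, because anti-mouse secondaries would detect the anti-CD3.
5. Image random fields at 0.2 µm z-steps. Score every cell, at least 70 per dose, to avoid selection.
6. Fit the fraction whose MTOC is centered and at the glass in both side views. Include a non-activating adhesive surface as the baseline, and report MTOC height divided by cell height, since spreading flattens cells.

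The size of the bead bias is unmeasured. Actin-stained z-stacks of the old samples will show how much uptake occurred.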